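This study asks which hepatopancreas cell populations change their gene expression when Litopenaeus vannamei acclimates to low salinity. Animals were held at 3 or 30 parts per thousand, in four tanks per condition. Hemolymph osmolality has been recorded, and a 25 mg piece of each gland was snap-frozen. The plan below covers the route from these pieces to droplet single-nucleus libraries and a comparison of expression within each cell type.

Nuclei will be isolated without detergent and without a lysis incubation. Freezing followed by thawing in buffer is enough to release them from this organ. The conventional five to ten minutes in 0.03% Tween-20 would therefore act on exposed nuclei and could leave nothing fit to sequence.

Each piece will pass directly from dry ice into 1 mL of chilled mincing buffer (75 mM NaCl, 5 mM Tris-HCl at pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂, 0.01% BSA). Disruption will comprise one minute with spring scissors and 30 seconds each with a P1000 and a P200. Debris will be removed on 40 µm and then 20 µm strainers, rinsed with another 1 mL. We will add 3 mL of wash buffer (the same salts and Tris with 40 U/mL RNase inhibitor), centrifuge at 500 g for five minutes at 4°C, and resuspend in 500 µL of it.

Because these settings are not established optima, stained nuclei from surplus tissue must look intact before we proceed. Counts will be summed by cell type and tank, with tanks as replicates.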